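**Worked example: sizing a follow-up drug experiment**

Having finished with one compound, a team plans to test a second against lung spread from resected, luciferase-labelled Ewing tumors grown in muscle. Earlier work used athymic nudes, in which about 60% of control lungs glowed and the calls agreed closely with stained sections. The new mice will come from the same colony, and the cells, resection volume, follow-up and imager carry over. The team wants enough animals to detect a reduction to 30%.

The mice come from the colony in which imaging has already been checked against sections. That matters because the proportion of glowing lungs reflects lesion size as well as the frequency of spread. After a change of host, such as a move to BALB/c nudes, deposits may remain common but become too small to register, making histology necessary. Reports of that effect vary, and anyone switching strains should test it locally with both readouts.

Here the host and procedure are unchanged, so the team can keep luminescence as its endpoint and use its historical control rate.

Apply the ordinary calculation for two proportions, with a = 0.60, b = 0.30 and their average m = 0.45:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)² ≈ 42.

Thus 42 evaluable animals in each arm provide about 80% power at a two-sided 5% level. If one in ten is likely to be lost, enroll 47. Randomize treatment, image the excised lungs blind to group using the established threshold, and compare the proportions positive.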